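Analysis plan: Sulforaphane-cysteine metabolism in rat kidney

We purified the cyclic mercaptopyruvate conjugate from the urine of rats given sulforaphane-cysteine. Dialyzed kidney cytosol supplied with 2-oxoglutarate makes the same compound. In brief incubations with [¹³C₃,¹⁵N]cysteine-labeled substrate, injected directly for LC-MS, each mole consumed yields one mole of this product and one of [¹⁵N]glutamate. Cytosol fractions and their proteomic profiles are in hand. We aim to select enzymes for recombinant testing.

This product can mislead enzyme selection when a 4-amino analogue, one dalton lighter and still bearing the cysteine nitrogen, converts to it during purification. Here, unpurified incubations already account for that nitrogen in glutamate, as transamination predicts. We will therefore proceed with aminotransferases.

We will measure initial rates in each fraction with 2-oxoglutarate and pyridoxal phosphate, subtract boiled controls, and rank aminotransferases by how closely their abundance follows activity. The leading candidates will be expressed, and their kinetic constants will be determined with the conjugate as substrate.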